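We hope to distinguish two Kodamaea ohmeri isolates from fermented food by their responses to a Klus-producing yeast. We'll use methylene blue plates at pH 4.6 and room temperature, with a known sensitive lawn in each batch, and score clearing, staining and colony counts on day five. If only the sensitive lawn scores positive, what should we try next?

An inactive producer would be most people's first thought, but killing of your sensitive lawn would exclude that.

I would look instead at how much your scores overlap. Methods with one underlying limitation tend to repeat each other's mistakes. Antibodies from separate suppliers can all highlight the wrong protein band, probably because they recognise overlapping regions, and an unrelated antibody is more informative than another similar one.

Your scores all recognise damage, so an indifferent isolate and a surviving responder would look identical. You could lose a useful distinction. K. ohmeri can respond to Klus with a late, raised white halo enriched in elongated cells, despite no clearing, staining or significant viability loss.

Whether your isolates differ in this is unknown, so test it next. Spot the producer and its confirmed toxin-cured derivative on each lawn. As an untested starting point, inspect every two days for two weeks. Compare elongated-to-normal ratios beside both spots and in distant lawn across about ten replicates, and use only differences that disappear with the cured strain.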